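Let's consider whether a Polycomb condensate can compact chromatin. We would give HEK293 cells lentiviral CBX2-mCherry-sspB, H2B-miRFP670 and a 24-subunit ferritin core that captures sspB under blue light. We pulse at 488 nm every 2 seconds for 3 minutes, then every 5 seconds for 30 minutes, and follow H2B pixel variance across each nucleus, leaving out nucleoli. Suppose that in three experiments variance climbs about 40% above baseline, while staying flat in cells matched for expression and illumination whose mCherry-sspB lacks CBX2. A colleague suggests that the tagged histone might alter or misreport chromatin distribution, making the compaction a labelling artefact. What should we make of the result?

Your colleague's concern depends on whether the label could behave differently in the two groups. Tagged H2B can perturb chromatin at high expression, but it usually makes up a modest share of the histone pool, and your controls have the same tag and illumination. Each nucleus is also compared with its own baseline. General effects of labelling or bleaching should therefore appear in the controls, which stay flat.

What would not cancel is an effect specific to CBX2 condensates, such as their collecting free tagged H2B without moving DNA. However, most H2B is incorporated into nucleosomes and exchanges slowly relative to your 33 minutes. The small free pool would have to partition very strongly, and nothing here suggests that it does. Movement of nucleosomes by a clustered chromatin-binding protein is much more likely.

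The other difference is that mCherry becomes punctate only with CBX2, so bleed-through could add variance only in those cells. But mCherry is barely excited by the roughly 640 nm light used for miRFP670, so this should be negligible with ordinary sequential acquisition.

I would take the result as good evidence that light-induced CBX2 clustering redistributes chromatin into locally denser regions, and I would not attribute it to the histone tag. Report it as a roughly 40% rise in H2B intensity variance, indicating CBX2-dependent compaction at the scale your microscope resolves. That percentage describes the variance and does not translate directly into a change in packing density.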